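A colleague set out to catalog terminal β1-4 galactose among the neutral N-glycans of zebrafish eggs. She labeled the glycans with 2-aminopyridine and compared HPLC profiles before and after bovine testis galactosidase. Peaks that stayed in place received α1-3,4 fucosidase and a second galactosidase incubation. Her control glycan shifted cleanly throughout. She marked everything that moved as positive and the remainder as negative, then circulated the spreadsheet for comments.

The negative calls need reopening. In these eggs, a Lewis x galactose may bear a further galactose in β1-4 linkage. The bovine enzyme leaves that outer residue in place despite its advertised specificity. Fucosidase pretreatment does not rescue the assay, because the same cap protects the fucose. A glycan capped on every antenna thus looks negative twice, while a control with galactose directly on GlcNAc behaves perfectly.

She should start with LC-MS, matching each peak to [M+H]+ = 162.053 × Hex + 203.079 × HexNAc + 146.058 × dHex + 97.076. After allowing three mannoses for the core and one galactose for each antenna, she should treat leftover hexoses as possible caps. With the single core GlcNAc common in free egg glycans, two Lewis x antennae give Hex5HexNAc3dHex2, making its six- and seven-hexose relatives suspects. Additional mannose or other branching can mimic this.

Next, she should repeat the digests with a β1-4-specific galactosidase and inactive-enzyme controls, since her positives could also be β1-3. Any enzyme must cut a known galactose-on-galactose β1-4 substrate before its failures count as evidence. For resistant peaks, a 146 Da loss with fucosidase followed by a 162 Da loss with galactosidase points to ordinary fucosylated antennae.

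Survivors and partly digested products then go to MS/MS, where a Hex2HexNAc1dHex1 antenna fragment favors a cap but leaves linkage open. To settle it, she can use a cap-validated galactosidase, fucosidase and galactosidase in that order, following each mass change. Lacking such an enzyme, she needs authentic standards or methylation analysis with NMR.

The revised spreadsheet should say "present" only with linkage-specific digestion or independent structural evidence. "Absent" requires exclusion for all peaks in a fraction by composition, structure, or digests validated on capped and fucosylated antennae. The rest remain "resistant, unresolved." These checks are a precaution drawn from qualitative observations, and no false-negative rate is established.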